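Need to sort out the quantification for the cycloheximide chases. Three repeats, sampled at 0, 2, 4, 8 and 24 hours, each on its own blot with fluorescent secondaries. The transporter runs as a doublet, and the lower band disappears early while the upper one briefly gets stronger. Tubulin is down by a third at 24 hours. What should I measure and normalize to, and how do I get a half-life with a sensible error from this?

Measure both bands separately, but use their sum for the half-life, since the lower is probably a precursor maturing into the upper. Endo H sensitivity of only the lower band would support that.

Normalize to a total protein stain, because falling tubulin inflates your late values. Total protein can also decline, so ideally load equal culture fractions. If you can't restain, use tubulin only through 8 hours, provided it holds steady.

Subtract local background and set each blot's time zero to 100%. Fit each repeat to an exponential decay and calculate the half-life as ln(2)/k. Report the geometric mean with a 95% confidence interval from the three log half-lives (t = 4.30). If the signal never halves, report the half-life as longer than your last reliable time point.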